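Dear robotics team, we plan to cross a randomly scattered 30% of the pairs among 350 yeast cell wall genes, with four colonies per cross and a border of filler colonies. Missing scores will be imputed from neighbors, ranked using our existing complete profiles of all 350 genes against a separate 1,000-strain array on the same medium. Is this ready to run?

Overgrowth at plate edges is the usual concern, but your filler border keeps the experimental colonies away from them.

Thin random sampling followed by borrowing from similar genes raises another question. When similarity has to be learned from the thin sample itself, two genes have little overlap, here about 32 partners. That is probably why a random panel crossed with every gene can do better at such coverage. Findings are mixed, and a screen of that kind should check both designs on a masked dense map.

Your rankings, though, come from finished profiles. Every two genes are compared across the same 1,000 partners wherever the new crosses fall, so the shortage cannot arise. In effect, you already own a reference panel.

Please send the random pair list and source plates, and we'll run the screen as written.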